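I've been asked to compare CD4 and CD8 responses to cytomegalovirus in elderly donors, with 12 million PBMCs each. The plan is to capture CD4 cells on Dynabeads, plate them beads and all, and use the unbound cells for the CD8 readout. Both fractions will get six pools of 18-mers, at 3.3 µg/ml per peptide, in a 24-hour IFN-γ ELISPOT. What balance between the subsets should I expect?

One population is being taken away from its neighbours while the other keeps them, and then both get the same stimulus. That comparison is fair only if isolation is harmless and the dose suits both. Otherwise a difference in what the cells need will read as a difference in how many can respond.

Which subset suffers isn't something I can deduce, but the little evidence there is points to CD4 on both counts. Bead-bound CD4 cells give about a third of the spots they otherwise would, possibly for lack of accessory cells. This dose also cuts CD4 counts roughly threefold, for unknown reasons. I can't assume that the losses multiply, but I expect a tilt towards CD8, which we could easily blame on ageing.

So I'll turn the separation round. CD8 cells on beads give about as many spots as CD4-depleted PBMCs without added presenting cells, probably because they present to each other. One separation will still feed both assays, on half the blood that two depletions need.

I'll use five to ten anti-CD8 beads per expected CD8 cell, rocking for 20 minutes at 4°C, then wash the bound cells twice and clear the unbound cells again on the magnet. Each fraction goes into 2.4 ml, enough for 24 wells. The bound CD8 cells will get 3.3 µg/ml per peptide, and the unbound CD4 fraction 0.33 µg/ml.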